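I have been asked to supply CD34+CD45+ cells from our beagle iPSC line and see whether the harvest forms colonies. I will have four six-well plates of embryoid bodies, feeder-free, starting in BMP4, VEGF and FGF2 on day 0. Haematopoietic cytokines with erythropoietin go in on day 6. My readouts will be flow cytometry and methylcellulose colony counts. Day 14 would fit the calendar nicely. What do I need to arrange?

Ordinarily I would wait for a good crop of round cells, but that would probably cost me the population I am meant to supply. On this protocol, double-positive cells occur mainly on days 6–7 and drop out of detection by day 9. The crop that grows until day 18 ends up nearly all erythroid.

So I need day 7 free. I will start by keeping the floaters from the day 6 feed and pooling them with dissociated adherent cells, though the best fraction is an open question. Some unsorted cells will go into cytokine-containing methylcellulose with 50 ng/mL canine GM-CSF. I expect mostly small erythroid colonies and a few macrophage or mixed ones. Day 7 does yield colony-forming cells, but I cannot claim it yields more than later days.

Our beagle line may keep different time. I will reserve duplicate wells for days 5–9 and 14, and count live double-positive cells against isotype controls using dog-reactive antibodies. A clearly better day would change future runs. The other twelve wells come down on day 7.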